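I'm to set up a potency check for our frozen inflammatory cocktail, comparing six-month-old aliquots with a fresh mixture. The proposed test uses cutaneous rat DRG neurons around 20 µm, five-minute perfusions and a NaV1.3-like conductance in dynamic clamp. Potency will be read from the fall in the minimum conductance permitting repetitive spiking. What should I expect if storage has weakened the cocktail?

The cells are serving as a meter, so I need to know the span between a blank and a full-strength sample. If a meter rests just short of its full-strength reading, all the intermediate strengths get crowded into a gap that noise can cover.

Small neurons make that kind of meter. They sit near the transition to repetitive spiking before anything is applied, and even fresh cocktail lowers their threshold by only about 30% on average. I expect old and fresh aliquots to look alike, and we could end up approving a spoiled stock.

Neurons above 30 µm should serve better. They start about twice as high and end in much the same place, giving a fall of roughly two-thirds. I'll take those that spike transiently and convert with added conductance. The figures have a slender basis, and I can't assume that the shift is proportional to potency, so I'll first run blanks, fresh cocktail and a dilution to see what loss is detectable.

Before and during each perfusion, I'll return the cell to −65 mV and increase the conductance, finding rheobase again as I go, until a two-second step at rheobase gives more than three spikes. A potent aliquot may make added conductance unnecessary, which is a valid zero. I'll therefore compare batches by the absolute fall in nS/pF, taking baseline into account.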